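Yeast engineers raise a gene's copy number by nicking the DNA on either side of a tandem array. The two most active guides seem the natural choice, but pairing a strong one with a weaker one can work better, possibly because simultaneous breaks obstruct repair.

Tests of ultraviolet mutagenesis in pseudomonads hold a similar surprise. A strain can seem unresponsive at the standard high dose and mutate readily at a low one, probably because heavy killing removes would-be mutants. Both responses turn downward before the strongest setting is reached.

**Worked case**

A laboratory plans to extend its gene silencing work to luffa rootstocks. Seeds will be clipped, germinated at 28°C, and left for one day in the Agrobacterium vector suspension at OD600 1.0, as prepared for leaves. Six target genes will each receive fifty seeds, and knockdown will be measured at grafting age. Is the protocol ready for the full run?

A high setting has been carried into a new use without trying anything lower. Since damage and interference can climb faster than the desired effect, such a setting may already be on the falling side of the curve. Inoculum density here takes the place of guide activity or ultraviolet dose. If it overshoots, silenced plants will be scarce, and luffa may be wrongly written off.

In bottle gourd, prolonged seed soaking favours OD600 0.4, and 1.0 lowers success about fourfold, by an unconfirmed mechanism. Luffa may differ, so a pilot should come first. Soak replicate batches for one day at 0.2, 0.4, 0.6, 0.8 and 1.0, using a phytoene desaturase construct and density-matched empty vector. Record survival and bleaching, and adopt the density with the most usable silenced seedlings per seed before considering vacuum or surfactant.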